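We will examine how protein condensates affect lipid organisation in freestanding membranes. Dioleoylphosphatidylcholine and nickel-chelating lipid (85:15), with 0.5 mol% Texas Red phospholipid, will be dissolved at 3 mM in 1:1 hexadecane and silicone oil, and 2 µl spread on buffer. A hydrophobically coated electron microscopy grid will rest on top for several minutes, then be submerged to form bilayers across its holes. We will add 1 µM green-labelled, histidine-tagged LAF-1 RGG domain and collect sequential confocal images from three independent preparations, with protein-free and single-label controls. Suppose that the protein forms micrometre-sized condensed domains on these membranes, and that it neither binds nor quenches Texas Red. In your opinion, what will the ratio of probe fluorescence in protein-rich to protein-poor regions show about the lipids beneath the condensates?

With binding and quenching excluded, and the channels imaged sequentially, your red signal should follow the number of probe molecules per unit area.

The main thing I would weigh is residual hexadecane, which these bilayers will retain. It sits mostly among the chains and at the midplane, whereas the charged probe stays at the water interfaces, so a somewhat thicker core changes its surface density little. To create the pattern, oil would have to vary substantially in register with the condensates and strongly alter probe partitioning. Oil lenses could disturb the signal locally, but they should be recognisable as spots or thick rims, including in your protein-free controls. Oil may shift the exact ratio, but is unlikely to be its main cause.

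I expect a ratio below one, showing that the probe is partly excluded beneath the condensates and that protein condensation locally reorganises the membrane. Crowding against the bulky dye headgroup, recruitment of chelating lipid and tighter packing could all contribute, so the ratio alone will not establish an ordered lipid phase. Measure domain interiors away from the rim, and remember that both leaflets contribute: a ratio of 0.8 would mean 40% depletion if only one leaflet were affected.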